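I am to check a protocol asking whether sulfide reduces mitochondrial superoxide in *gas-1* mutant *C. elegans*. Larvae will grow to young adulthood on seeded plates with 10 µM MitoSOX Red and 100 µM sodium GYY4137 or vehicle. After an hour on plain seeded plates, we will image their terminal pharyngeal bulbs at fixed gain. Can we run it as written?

Most people would worry about dye in the gut, but the clearing hour deals with that. What catches my attention is that the treatment sits beside the reporter for days. Anything that cripples a reporter lowers the reading, regardless of what the organism does. I remember that bacterial responses to oxidants can look too weak when read through an enzyme, probably because oxidants inactivate it or slow its production.

My vulnerable component is MitoSOX. If treated worms get less usable dye, I could announce a rescue of the mutant that never happened.

And GYY4137 can quench MitoSOX on plates at exactly these doses. The evidence is slim and I don't know the chemistry, but it is enough to change the protocol. I'll compare dye with and without donor on worm-free plates and in superoxide-generating buffer. Then I'll pilot dye-free treatment, three M9 washes, and donor-free staining at 10 µM. I'll also expose some controls briefly to donor just before washing. If external carryover is negligible, they should stain like vehicle worms.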